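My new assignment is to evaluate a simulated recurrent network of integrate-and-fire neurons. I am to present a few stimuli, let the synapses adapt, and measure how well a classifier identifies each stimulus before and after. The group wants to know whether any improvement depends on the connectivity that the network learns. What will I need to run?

My instinct is to freeze the weights and shuffle them. But a fall to chance would only tell me that I can break this network. In easy three-stimulus simulations where plasticity strengthens inhibition, that fall occurs even though random wiring with equally strong inhibition delivers nearly all the improvement.

So the essential run is a network that never learns but has the final balance. For inhibition and for excitation, I'll multiply mean peak conductance, weights included, by decay time and by the absolute gap between resting and reversal potentials. Inhibition over excitation gives g. I'll draw new weights from the original distribution, scale the inhibitory ones by final g over initial g, and leave plasticity off.

The initial, trained and matched networks get identical inputs and their own newly fitted classifiers, scored on held-out responses across several seeds. If the control falls well short, I'll also match each connection type's mean strength, plus firing rates, irregularity and synchrony during stimulation. Whatever gain it recovers, I will report as achievable without learned connectivity.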